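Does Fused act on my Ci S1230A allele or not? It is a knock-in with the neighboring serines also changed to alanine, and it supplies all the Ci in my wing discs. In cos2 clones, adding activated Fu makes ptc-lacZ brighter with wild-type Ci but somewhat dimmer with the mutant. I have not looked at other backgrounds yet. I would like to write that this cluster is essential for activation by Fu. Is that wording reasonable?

That wording would turn a result specific to cells lacking Cos2 into a general requirement. In those cells Fu still stimulates intact Ci strongly, but it often inhibits Ci missing a site cluster, commonly by one-third to two-thirds. Even hyperactive deletions that respond well with Cos2 can behave this way. Cos2 probably lets Fu make use of an incomplete set of sites, although the inhibition itself is unexplained and the evidence is limited.

Your rising wild-type control shows that the kinase works. Now measure both alleles, at equal dose, in smo and smo cos2 clones with and without activated Fu. Express ptc-lacZ as a fraction of the border signal in wild-type discs processed together. Take the difference with and without Fu and test it in both directions. Stain full-length Ci to check for protein loss, and score anterior Engrailed.

Above all, compare the mutant's anterior-posterior border with and without Fu kinase activity. A variant that barely responds in clones can respond substantially there. If yours does, the cluster is not essential.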